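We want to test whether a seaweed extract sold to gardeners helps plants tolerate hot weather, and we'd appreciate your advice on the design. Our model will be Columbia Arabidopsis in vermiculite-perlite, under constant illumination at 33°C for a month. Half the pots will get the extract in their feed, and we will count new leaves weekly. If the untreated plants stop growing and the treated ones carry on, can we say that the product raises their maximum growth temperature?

You couldn't say so from ordinary chamber air. Anecdotally, potted Columbia only sustains weeks of growth above about 32°C when relative humidity is around 80% or higher, so your untreated plants could stall without having reached their heat limit. Plan on that humidity for both groups, measured beside the leaves. Should it require buying equipment, first compare a month's leaf production at 33°C in untreated plants given normal care, sub-irrigation or humid air, and see whether a cheaper arrangement works. Claim a higher limit only if the extract extends growth to temperatures where humid, well-watered controls fail.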